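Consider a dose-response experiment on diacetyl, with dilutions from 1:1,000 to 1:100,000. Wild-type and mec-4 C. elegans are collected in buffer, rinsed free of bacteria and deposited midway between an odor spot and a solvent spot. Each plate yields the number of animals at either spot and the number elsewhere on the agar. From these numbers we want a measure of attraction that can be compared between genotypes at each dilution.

Start with what a worm encounters. Odorant applied at time T immediately begins to evaporate and spread. A worm that becomes free to crawl at time D first navigates a gradient of age max(0, D − T).

For wild type, D is close to zero. Washed mec-4 worms clump, making D about 15 minutes. With T = 0, the genotypes therefore meet different gradients, and the mutant loses a quarter of a one-hour assay. Neither the scoring time nor the exclusion of worms at the origin appears in the expression, so neither can remove the difference. The ages match only when T is at least the larger D. **The odorant must wait for the slowest strain.**

Two consequences follow. Worms wander during the wait, so azide must also be withheld, or it could trap them before any odor exists. Also, if O worms reach the odor, C reach the control and U reach neither, then (O − C) / (O + C + U) shrinks with mere slowness. We therefore use (O − C) / (O + C).

This gives one procedure for both genotypes.

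1. Center the washed worms on an unseeded, unspotted 9 cm plate and remove surplus buffer.
2. Allow 15 minutes and verify dispersal, lengthening the wait for all strains if necessary.
3. Apply 1 µL of diluted diacetyl and 1 µL of solvent on opposite sides.
4. After 5 more minutes, apply 1 µL of 1 M sodium azide to each spot.
5. Hold at 18–22°C for a common duration exceeding 2 hours.
6. Count paralyzed worms in equal areas around the spots and compute the index.

Record the fraction trapped, since a small O + C makes the ratio unstable. Solvent-only plates should give about zero.

This argument predicts a bias against the mutant, but its size has not been measured. The timings reflect practice with one allele, and the azide interval is not a proven optimum. Estimate D by watching your own washed worms.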